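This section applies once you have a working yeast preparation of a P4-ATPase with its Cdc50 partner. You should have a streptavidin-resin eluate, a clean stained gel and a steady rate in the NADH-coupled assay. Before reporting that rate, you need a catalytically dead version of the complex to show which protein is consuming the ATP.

A flat trace from a hastily prepared aspartate-to-asparagine mutant can pass for inactive enzyme when there is hardly any enzyme present. In Drs2p, D560N severely reduces expression of both subunits, which also depletes any contaminant bound to them.

1. Build the glutamate-to-glutamine mutant of the actuator domain's dephosphorylation motif as your first choice. The Drs2p version, E342Q, is inactive but purifies as well as wild type.
2. Grow small cultures together and blot equal membrane protein for both subunits, because no purification can recover protein the cells lack.
3. Compare pilot eluates from equal culture volumes against wild-type dilutions, since loading equal ATPase conceals poor yield.
4. Divide mutant yield per litre by wild-type yield to get r, then grow your usual volume divided by r, or change mutants. Always measure r, as the evidence is qualitative and concerns one complex in yeast.
5. Assay with and without activating lipid, because clean gels do not exclude contaminants. Accept a control with normal subunit amounts, similar background per eluate volume and no lipid stimulation.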